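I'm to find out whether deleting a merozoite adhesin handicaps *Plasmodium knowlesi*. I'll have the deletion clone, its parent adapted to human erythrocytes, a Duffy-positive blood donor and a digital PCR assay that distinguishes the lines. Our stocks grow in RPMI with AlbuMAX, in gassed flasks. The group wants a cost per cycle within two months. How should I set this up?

They want one number, but I would be measuring it in an environment chosen for convenience. A competition ranks two genotypes under the conditions supplied, and a gene that hardly matters under one recipe may matter greatly under another.

The condition I'd inherit without thinking is AlbuMAX. In *P. falciparum*, losing the invasion ligand EBA-140 can cost almost nothing with that supplement and about nine times as much with human serum. Nobody knows why, and the evidence is narrow, so for *P. knowlesi* this is only a suspicion, and the difference could run either way. Still, I could end up calling an important adhesin dispensable.

I'll therefore compete the lines in both supplements in parallel. One batch of base medium gets split, half with 0.5% AlbuMAX II and half with 10% compatible non-immune human serum, using the same erythrocytes throughout. Each line gets two cycles alone in each medium before I mix rings 1:1 in replicate wells. I'll sample every cycle for eight, remembering that this species cycles faster than *falciparum*. Then I'll fit the knockout's log odds against cycle, test whether the slopes differ, and give the group a cost for each medium.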